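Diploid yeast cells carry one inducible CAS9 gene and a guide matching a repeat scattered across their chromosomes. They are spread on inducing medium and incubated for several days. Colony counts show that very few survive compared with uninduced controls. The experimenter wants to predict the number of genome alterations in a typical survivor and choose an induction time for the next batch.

A survivor lacking CAS9 has two possible histories. It either lost the gene beforehand and was never cut, or lost it after cutting began. Let a and b be the fractions of plated cells forming colonies by these routes, and let m be the mean alterations acquired on the second route. Cells that keep cutting mostly die, so:

Mean alterations per survivor ≈ m × b/(a + b).

Using spontaneous loss rates for b makes that route look negligible and predicts undamaged colonies. However, cutting raises loss of heterozygosity and aneuploidy by orders of magnitude, and both can remove CAS9. Thus b probably dominates, and the mean approaches m. Since cutting ends after the gene goes, extra days do not increase m.

For planning, take m as about three, excluding aneuploidy, which is also what two to four hours of induction yields. Choose that short exposure, because continuous induction needs roughly a thousand times more cells. Retain existing CAS9-negative colonies, scoring the selected loss event separately.

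This order of events is inferred, and the numbers have narrow support. Check them by sequencing a pilot from each schedule.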